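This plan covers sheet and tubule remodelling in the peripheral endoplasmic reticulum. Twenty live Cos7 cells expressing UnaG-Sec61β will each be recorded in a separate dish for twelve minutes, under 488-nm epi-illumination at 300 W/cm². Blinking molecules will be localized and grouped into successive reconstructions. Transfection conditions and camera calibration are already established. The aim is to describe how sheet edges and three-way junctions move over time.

We will deplete oxygen enzymatically and supply bilirubin throughout every recording. Retaining air to support respiration and photo-oxidative switching would shorten emission events about fivefold and risk freezing the motion we intend to measure. In scavenged medium, blinking should outlast the recording, events should be brighter, and cells should remain alive for hours.

Each dish will receive ample phenol-red-free, high-glucose DMEM (75 mM HEPES, pH 8; 2% w/v glucose), freshly completed with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. About 0.6% of molecules should fluoresce at once, and overlap will prompt a reduction in bilirubin. We will use exposures above 150 ms for fine structure, and faster frames with high-density analysis for one-second reconstructions. Counts are expected to halve and stabilize. Growth medium will then be replaced.

Quality control will compare photon yields with and without scavenger, and follow movement, shape and viability in illuminated and unilluminated cells for three hours. Because support for this buffer is narrow and concerns survival, conclusions will be limited to low-oxygen conditions.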